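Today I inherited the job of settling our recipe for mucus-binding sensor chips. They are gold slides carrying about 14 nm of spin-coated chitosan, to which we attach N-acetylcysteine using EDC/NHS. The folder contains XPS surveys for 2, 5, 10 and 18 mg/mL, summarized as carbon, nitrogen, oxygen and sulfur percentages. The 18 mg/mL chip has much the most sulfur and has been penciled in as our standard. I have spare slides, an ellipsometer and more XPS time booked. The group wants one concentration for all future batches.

I should find out which chips still have their coating, and compare sulfur only among those. The chitosan is merely adsorbed, and excess thiol can apparently displace it by binding the gold. Our richest chip could be our barest.

1. I will prepare a series from 0.4 to 20 mg/mL, using 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. I need buffer-only, EDC/NHS-only and thiol-only controls, the last to reveal adsorption. I will confirm a pH near 6.5 with everything added, since acid dissolves chitosan.

2. I will measure dry thickness. Anything below the buffer-only control has lost film. Falling short of only the EDC/NHS control could just mean fewer EDC adducts.

3. I must put Au 4f back into the composition table. Intact films should show no more than roughly half a percent gold. More gold together with thinning means detachment.

4. I will fit S 2p for gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV.

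5. I will reject every condition with either film loss or thiolate. This decision matters most. Thinning and rising gold come before detectable thiolate, so an empty 162 eV region cannot clear a chip. Nor can I rescue a degree of substitution by subtracting thiolate, because the remaining sulfur may not be on chitosan.

6. For the survivors, I will multiply total sulfur by the 164 eV area fraction and take the lowest concentration on the plateau.

7. I will soak that coating for a week in phosphate-buffered saline at 37 °C, then recheck film and thiol.

Nitrogen, amide bands and contact angle offer no shortcut, since EDC/NHS alone shifts all three. Around 4 mg/mL is my starting guess, but the evidence is narrow, displacement is inferred, and sulfur will be near the detection limit. I will run replicates and let my own controls decide.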